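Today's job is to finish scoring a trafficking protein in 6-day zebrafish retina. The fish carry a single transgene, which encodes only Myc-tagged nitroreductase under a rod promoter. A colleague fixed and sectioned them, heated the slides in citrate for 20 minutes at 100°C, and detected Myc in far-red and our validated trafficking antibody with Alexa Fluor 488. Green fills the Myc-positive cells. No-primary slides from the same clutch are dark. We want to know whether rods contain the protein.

Green rods in a rod transgenic make me ask what the transgene encodes. There would be trouble if it made YFP, which can stay bright through hot citrate and look just like a 488 stain. I would then have to move the target to another channel unless I had shown complete quenching. Reports of that persistence vary between labs, so with a fluorescent line I would check by photographing an unstained slide on either side of the heating step.

These fish make only nitroreductase with a Myc tag. There is no YFP or similar reporter attached, and I see the transgene only through a far-red antibody. The dark no-primary slides also argue against autofluorescence or stray secondary binding.

I will therefore keep the panel and use the images I have. I will outline rods on the Myc signal, measure green within those outlines, and compare it with the controls at matched exposure. Rods clearly above background count as containing the trafficking protein.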